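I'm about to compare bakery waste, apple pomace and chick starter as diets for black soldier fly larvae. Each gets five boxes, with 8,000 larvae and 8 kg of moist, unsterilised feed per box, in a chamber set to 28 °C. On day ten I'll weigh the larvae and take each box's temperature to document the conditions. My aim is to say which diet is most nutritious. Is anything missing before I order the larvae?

Yes, measure every box's core temperature at least daily, starting at setup. Feeds heat themselves on different timetables and can drift more than 20 °C apart before converging, so day ten cannot exclude earlier overheating. Weigh samples daily too, and look for slower growth during or after hot spells.

Similar curves throughout would ease the concern. If they diverge, describe your ranking as reflecting both the feed and the conditions it created. To isolate heat, repeat each diet uncooled and cooled to matching curves, with ration, moisture and density unchanged, and see whether the weight differences narrow.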